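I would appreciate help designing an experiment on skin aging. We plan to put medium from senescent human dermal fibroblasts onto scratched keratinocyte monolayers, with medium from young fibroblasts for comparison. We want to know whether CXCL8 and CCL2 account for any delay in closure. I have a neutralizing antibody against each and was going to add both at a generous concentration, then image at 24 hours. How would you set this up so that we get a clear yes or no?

Build the experiment around two doses, each tested in both media. One generous dose can give a false no. In Swan-71 trophoblasts exposed to medium from *Brucella*-infected, decidualized stromal cells, the antibody pair restores closure at 0.5 µg/mL each, but at twice that it fails and slows controls. Those cells likely need a baseline of chemokine, although a side effect of the preparations remains possible. The effect has not been established for your keratinocytes, and your best dose may differ.

1. Prepare your planned concentration and half of it, for the pair and for each antibody alone. A single antibody can fail at a dose where the pair succeeds.
2. Put every condition into both senescent and young fibroblast medium. The young medium shows whether blocking itself impairs movement.
3. Include antibody-free wells for both media, plus isotype controls matched to each total antibody concentration.
4. Preincubate antibodies with the medium for 1 hour, and leave them in during the assay.
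5. Image immediately after scratching and again while the control gap is still open. If it closes by 24 hours, read earlier, or you could miss a slowed control.
6. Calculate the fraction of the starting gap that has closed. Judge rescue against young medium without antibody, since matching an antibody-slowed control does not demonstrate recovery.

Then let the pattern guide you. If the planned dose rescues less than the half dose, or slows the control without rescuing, titrate down. If the isotype slows cells as well, change the reagent. These comparisons expose the problem but cannot identify its cause, because the isotype may lack a harmful ingredient found in the specific antibodies.

If neither dose rescues and the control is unchanged, try a wider range before excluding the chemokines. If the planned dose rescues fully, does not speed up the control, and has an inert isotype, keep that dose and conclude that the blocked chemokines contribute.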